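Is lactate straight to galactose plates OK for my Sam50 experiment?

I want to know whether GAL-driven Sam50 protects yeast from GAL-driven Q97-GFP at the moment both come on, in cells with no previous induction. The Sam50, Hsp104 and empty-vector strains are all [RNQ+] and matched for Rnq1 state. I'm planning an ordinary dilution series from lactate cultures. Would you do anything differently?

Most people would start by spotting those lactate cultures directly, and for your question that is correct.

The time to do otherwise is when you are screening fresh transformants for any co-induced suppressor of Q97. Direct plating gives only scattered colonies even with Hsp104, so screens use an overnight galactose culture to get uniform rescue. You, however, are asking about protection at first exposure. After a night in galactose, the cells would already have been making both proteins for hours, and the plate would answer a different question. Your strains also begin in the same Rnq1 state, which is what a direct comparison needs.

Normalize the cultures by density, make tenfold dilutions, and put them on galactose and glucose at 30°C. Expect individual colonies rather than filled circles on galactose. Count them at the same dilution for each strain, with glucose as your loading reference, and report how Sam50 compares with empty vector and Hsp104. Go ahead as planned.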